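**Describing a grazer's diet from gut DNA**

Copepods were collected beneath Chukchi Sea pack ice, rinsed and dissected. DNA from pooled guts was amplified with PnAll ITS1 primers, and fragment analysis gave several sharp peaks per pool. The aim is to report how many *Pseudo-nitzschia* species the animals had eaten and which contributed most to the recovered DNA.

**Problem:** The usual approach scores every in-range peak as a *Pseudo-nitzschia* prey species, but the primers also amplify ice-associated *Fragilariopsis oceanica*. Even the tallest peak could therefore represent a different food.

**Solution:** Check sizing against sequenced products and sort the peaks into verified targets, *F. oceanica* (190 bp) and unknowns, which may be other polar diatoms. Build both the species count and the abundance denominator from verified targets alone. Tabulate the other categories separately, and sequence prominent unknowns. A pool containing only the 190 bp product has no detected *Pseudo-nitzschia*.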